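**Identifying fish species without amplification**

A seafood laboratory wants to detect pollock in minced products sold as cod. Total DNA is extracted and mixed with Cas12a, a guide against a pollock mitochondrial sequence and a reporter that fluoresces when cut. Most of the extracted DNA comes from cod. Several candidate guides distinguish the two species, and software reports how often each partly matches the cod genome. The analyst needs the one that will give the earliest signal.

Cas12a pauses wherever background DNA offers a PAM and a matching seed. The time lost depends on the length of each pause as well as their number, so counts alone cannot rank guides.

The analyst should examine the seed, the first eight spacer bases of the guide. Seeds with at least five purines and little GC are generally hindered least. Pyrimidine-rich seeds, above all uracil-rich ones, can be hindered severalfold more. Because the evidence comes mainly from synthetic DNA, the final choice should go to the shortest time to half-plateau measured in cod DNA.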